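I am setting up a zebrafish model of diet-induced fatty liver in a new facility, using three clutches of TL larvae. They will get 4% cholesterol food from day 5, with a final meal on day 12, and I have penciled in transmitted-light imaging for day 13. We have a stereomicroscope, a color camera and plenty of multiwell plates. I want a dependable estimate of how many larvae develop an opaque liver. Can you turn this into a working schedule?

Move imaging to day 14, so that the larvae spend about 48 hours without food. Opacity keeps developing through the second day, and your one-day gap could leave around a quarter of responders undetected, which is little better than scoring them fed.

Feed twice daily, giving sibling controls identically prepared food without added cholesterol. On day 12, offer the last meal at 09:00 and transfer everyone to clean, food-free water at 11:00. Give nothing further, then anesthetize and image at 11:00 on day 14. Lock the lamp, exposure and white balance. Record a dark or clear call and the ratio of mean liver gray value to mean adjacent muscle gray value, which falls as the liver darkens.

Use your plates to follow some larvae singly at 0, 24 and 48 hours, since the evidence for this schedule is limited and strains differ. Adopt the time that best separates the diets. Longer fasts have no established benefit, and starvation can itself produce fatty liver, so check that controls remain clear. Verify lipid in a subset with Oil Red O, and describe the outcome as fasting-associated steatosis, stating the interval.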